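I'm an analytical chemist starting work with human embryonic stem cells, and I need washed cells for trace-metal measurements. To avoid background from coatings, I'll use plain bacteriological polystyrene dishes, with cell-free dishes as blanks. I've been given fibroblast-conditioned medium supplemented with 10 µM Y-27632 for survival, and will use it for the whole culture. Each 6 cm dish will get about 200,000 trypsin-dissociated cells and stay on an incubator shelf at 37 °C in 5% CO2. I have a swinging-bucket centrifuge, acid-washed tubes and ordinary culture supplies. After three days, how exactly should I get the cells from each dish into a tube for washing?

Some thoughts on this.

The obvious harvest is to pipette off floating aggregates, since stem cells normally attach poorly to bacteriological polystyrene. That behavior, however, depends on the surface remaining free of adhesive protein and on cells that fail to spread either clumping or dying.

Neither condition is secure here. Fibroblast-conditioned medium contains secreted matrix proteins, including fibronectin, which can adsorb to untreated plastic. Y-27632 relaxes actomyosin contraction, helping dissociated cells survive and spread on marginal surfaces. With both present for three undisturbed days, there is a substantial risk that many cells, possibly most, will be attached. Albumin in the medium competes for the surface, so the fraction is uncertain, but collecting only the liquid could leave much of the sample behind.

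Death from dissociation is a smaller concern because the inhibitor is present throughout, and pelleting should be straightforward in a swinging bucket. The detachment method matters more. Scraping ruptures cells and releases metals into the washes, while EDTA can strip metals. Brief exposure to EDTA-free trypsin is a reasonable compromise, and the blanks can estimate its background.

The harvest should therefore assume an attached population. Swirl each dish under a microscope to see what stays fixed, then transfer the medium and any floating cells to an acid-washed tube. Rinse with 2 mL of calcium- and magnesium-free PBS and add the rinse to the tube. Cover the dish with 1 mL of EDTA-free trypsin for about five minutes at 37 °C, until the cells loosen. Flush them off gently with the collected medium, adding trypsin inhibitor if it is serum-free, and return everything to the tube. Spin at 200 g for five minutes, then begin washing.

Confirm microscopically that each dish is empty before discarding it, and put the medium-containing blank dishes through the identical procedure.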